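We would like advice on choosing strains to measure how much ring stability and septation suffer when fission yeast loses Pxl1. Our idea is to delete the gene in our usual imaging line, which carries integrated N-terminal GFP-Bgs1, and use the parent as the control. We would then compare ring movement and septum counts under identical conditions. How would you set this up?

Make the deletion in a line with untagged Bgs1. GFP-Bgs1 partially suppresses pxl1Δ sliding and septation defects, so I'd wager your design would make Pxl1 look less important than it is, even with the parent as control.

Stain mutant and wild type with 50 μg/ml Calcofluor White. Count singly septated cells, multiseptated cells and septa over 10% of cell length off center, expecting about a third of mutant septa to be misplaced. You can follow movement with Rlc1-RFP. Save your usual line for locating Bgs1, and quote defect sizes from the untagged Bgs1 pair.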